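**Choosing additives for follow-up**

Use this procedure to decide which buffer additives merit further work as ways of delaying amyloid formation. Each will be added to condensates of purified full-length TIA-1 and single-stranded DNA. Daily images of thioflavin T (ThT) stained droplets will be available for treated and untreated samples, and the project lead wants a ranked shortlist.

1. Do not shortlist from the images. Even untreated droplets look unaltered while amyloid forms, so a useless additive would seem protective.
2. Collect whole-well ThT curves from mixing, with matching protein-free blanks to expose background.
3. Take half-times from curves that rise clearly and plateau, because these time fibril formation. Set other curves aside unranked.
4. Inspect fresh and aged material by electron microscopy to verify that the signal reflects fibrils. Resolve disagreements with another assay.
5. Advance additives that lengthen the half-time across independent preparations, or that give neither a rise nor fibrils.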